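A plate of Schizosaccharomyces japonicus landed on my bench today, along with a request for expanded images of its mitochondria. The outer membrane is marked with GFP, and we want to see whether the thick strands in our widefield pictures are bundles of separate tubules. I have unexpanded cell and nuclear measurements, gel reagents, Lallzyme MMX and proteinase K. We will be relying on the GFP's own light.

Images like these come from cutting cellular proteins enough for the gel to pull them apart while leaving the fluorophore intact. In S. pombe, that cutting seems to happen twice, first through a protease contaminating Lallzyme and then through proteinase K. If the second digestion is minimal, suppressing the first leaves cells compact or warped. So adding PMSF for the GFP's sake could ruin the very shapes I want to see.

My starting conditions will be uninhibited Lallzyme and, after gelation, half an hour at 37°C in proteinase K at an assayed 3 U/ml. For brightness, I will skip Triton ahead of wall removal, which may keep the tag less accessible, and mop up radicals with 0.05% fresh glutathione in the gel mix.

The support for this is thin, and I cannot assume it transfers to japonicus. I will look for fivefold gains in both cell width and nuclear diameter, then settle on the lowest proteinase K dose giving uniform swelling. If this species needs a different wall treatment, I must titrate afresh.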